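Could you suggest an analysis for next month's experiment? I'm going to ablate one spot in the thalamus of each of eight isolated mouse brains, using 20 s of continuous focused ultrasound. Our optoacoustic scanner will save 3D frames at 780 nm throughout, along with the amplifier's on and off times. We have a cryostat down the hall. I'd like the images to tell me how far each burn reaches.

Size each burn by the outermost shell around the focus whose averaged signal starts along a heating curve and then breaks from it with the amplifier still on. Count shells that merely level off, too. The centre climbs and then declines during exposure, so outlining the biggest gain can pick out neighbouring tissue instead.

Not every lab finds this pattern, so section your first brains, including a spot heated too mildly to injure. If only burned spots turn downward, and all of them do, use the shells, reporting a rough size that often falls short.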